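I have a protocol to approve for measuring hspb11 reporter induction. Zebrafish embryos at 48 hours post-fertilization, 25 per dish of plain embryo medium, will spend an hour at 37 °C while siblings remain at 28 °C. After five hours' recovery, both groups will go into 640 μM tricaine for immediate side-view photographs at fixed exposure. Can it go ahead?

Every embryo meets a drug that affects the tissue being measured, which can turn a supposedly natural response into a treated one. To do so, though, the drug must be present while the response is being generated. Tricaine during heating wipes out this reporter's induction, apparently by preventing the muscle hyperactivity that drives it.

Checking the order of events, I see that these embryos heat and recover in plain medium. By the time they are anesthetized, the fluorescent protein has already been made, and a few motionless minutes won't remove it.

I'll approve it unchanged: heat, wait five hours, anesthetize, photograph, and divide mean heated trunk fluorescence by the control mean.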